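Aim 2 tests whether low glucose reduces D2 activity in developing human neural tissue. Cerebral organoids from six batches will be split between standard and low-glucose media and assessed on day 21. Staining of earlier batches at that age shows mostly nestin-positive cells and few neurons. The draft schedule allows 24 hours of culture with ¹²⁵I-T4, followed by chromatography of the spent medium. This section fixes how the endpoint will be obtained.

Scoring T3-free medium as zero activity could miss working D2 in both arms, because precursors may keep or degrade their T3. The mechanism remains unsettled. We will therefore sonicate age-matched pools and incubate them at 37°C with outer-ring tracer, 2 nM T4, and 20 mM dithiothreitol. Unlabeled T3, initially 10 nM, will compete with the product for D3. A pilot will establish a linear incubation time, and each whole reaction will be extracted for chromatography. The endpoint, enzyme capacity, equals 2 × net fraction of counts in T3 × pmol T4 ÷ (mg protein × hours).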